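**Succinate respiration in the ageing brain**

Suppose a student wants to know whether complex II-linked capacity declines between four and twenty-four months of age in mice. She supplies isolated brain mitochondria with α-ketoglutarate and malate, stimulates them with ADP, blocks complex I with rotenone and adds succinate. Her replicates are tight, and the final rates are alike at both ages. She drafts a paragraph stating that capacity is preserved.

Her conclusion must wait for a repeat with glutamate, because the first substrates go on reacting after rotenone is added. Aspartate aminotransferase catalyses this exchange:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Supplying α-ketoglutarate favours oxaloacetate, which strongly inhibits succinate dehydrogenase. Succinate respiration can fall by well over a third, and a group difference of around a fifth can disappear. Tight replicates cannot exclude inhibition that all samples share. The oxaloacetate explanation is probable but unproven, and the size of the effect needs checking in each material.

She should begin with 10 mM glutamate and 2 mM malate, leaving out α-ketoglutarate. Next come 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, with doses verified by titration. The resulting plateau is the rate to compare between ages.

Running both backgrounds on each preparation gives the fraction suppressed, 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). This fraction may vary with age, so no single correction can rescue her first results. The ages may still match with glutamate, and her claim would then have support.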